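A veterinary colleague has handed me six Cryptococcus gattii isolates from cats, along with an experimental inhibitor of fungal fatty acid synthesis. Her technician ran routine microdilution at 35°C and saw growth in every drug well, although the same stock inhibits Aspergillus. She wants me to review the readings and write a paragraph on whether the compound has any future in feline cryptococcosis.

Writing "inactive" today would claim more than plates grown in air can show. In the related C. neoformans, an inhibitor of unsaturated fatty acid synthesis can seem useless in air yet stop growth under 5% CO2, roughly what tissue contains. That evidence is slim, and the effect does not hold for every fungus. For C. gattii I have to measure it.

I'll split each isolate's suspension between two identical dilution series and vary only the atmosphere, using air for one and 5% CO2 for the other. Both get 35°C, 72 hours and MOPS-buffered RPMI free of serum and Tween 80. C. neoformans with fluconazole can run alongside as my comparator for the CO2 response.

CO2 itself may slow these isolates, so clear wells count only if untreated neighbors grow properly and the medium stays near pH 7. I'll divide the air MIC by the CO2 MIC and look for a consistent fourfold or larger difference. An off-scale air reading makes that figure a minimum.

If potency under CO2 nears that against Aspergillus, I'll recommend further work, without claiming it will help cats. Until then, my paragraph says "unresolved."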